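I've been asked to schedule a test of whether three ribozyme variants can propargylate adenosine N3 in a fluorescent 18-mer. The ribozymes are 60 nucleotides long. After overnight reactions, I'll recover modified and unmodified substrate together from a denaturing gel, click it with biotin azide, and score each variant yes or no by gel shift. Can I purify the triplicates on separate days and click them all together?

Ribozyme carryover is the obvious worry, but a 60-mer runs far from an 18-mer.

More interesting is that a fragile adduct goes through purification before I look at it. Handling can turn a sensitive molecule into a relative, so that the intended form reads low. That applies here: gel purification takes the N3-propargyl adduct from +38 to +28 Da, probably by ring opening and loss of a formyl group. If I were scoring the +38 mass, I could call an active variant dead.

To mislead me, though, the change must affect what I detect. My gel shift needs only an alkyne attached to the RNA, and the +28 product still clicks. A yes stays a yes.

So the convenient schedule stands. I'll purify one replicate of every variant each day, freeze the RNA, then click all nine samples together and run them beside the usual no-ribozyme control.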